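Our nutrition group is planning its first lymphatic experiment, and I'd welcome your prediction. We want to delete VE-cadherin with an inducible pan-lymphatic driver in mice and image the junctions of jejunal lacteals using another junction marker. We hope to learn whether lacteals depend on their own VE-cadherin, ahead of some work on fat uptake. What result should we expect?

Expect lacteal junction defects, but they are probably secondary to damage in the mesenteric collectors. Your driver deletes in both places, so that result alone won't show that lacteals need their own VE-cadherin.

Collect the mesentery along with the gut. Add a driver that targets collectors and spares lacteals, confirming that pattern with a reporter at your induction age. Score matching lacteals blind against induced Cre-positive control littermates. If spared lacteals are also abnormal, leave their local requirement open and report that they need VE-cadherin somewhere in the targeted cells.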